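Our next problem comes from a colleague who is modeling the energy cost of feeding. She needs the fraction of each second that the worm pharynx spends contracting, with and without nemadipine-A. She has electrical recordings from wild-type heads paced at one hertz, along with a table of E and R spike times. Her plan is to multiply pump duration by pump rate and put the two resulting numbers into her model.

A quick calculation from that table would underestimate contraction time, and could tell her that the drug makes no difference when it does. With rate fixed by pacing, everything hangs on duration, and her table ends each pump at corpus repolarization. The terminal bulb is still working until the small r spike that follows. Count that stretch, and this L-type antagonist makes paced wild-type pumps longer, odd as that sounds for a calcium channel blocker.

What should she do? She should reopen the recordings, blinded, and hand-label the faint, repeated deflection that shares R's sign, looking right up to the following pump. For each head, the fraction she wants is the mean of t(r) − t(E), in seconds, times the rate in hertz. Unreadable pumps get no value, and she reports the readable share for both conditions.

Reports from different laboratories conflict, so she should confirm the effect with movies of the grinder, measured from initial movement to peak displacement. She should match dose and exposure as closely as she can, and even then a percentage from intact worms may not carry over to cut heads.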